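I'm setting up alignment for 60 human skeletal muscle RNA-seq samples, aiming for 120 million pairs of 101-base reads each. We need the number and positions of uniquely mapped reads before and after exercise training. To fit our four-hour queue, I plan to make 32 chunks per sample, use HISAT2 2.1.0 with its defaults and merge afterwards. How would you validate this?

Validate it on the unique reads themselves, because chunking changes which reads qualify. With data like yours, some reads that have several placements in a whole-sample run are reported with just one. Expect 1–2% more unique reads and up to about a tenth fewer secondary alignments, with under 1% of unique reads changing position. The alignment rate rises by less than 0.1 percentage point, so the customary check would miss all this.

1. Choose a sample of typical depth and quality. Align it whole twice, using a longer queue if needed, and once in 32 chunks with mates kept together. Use identical version, index, options and threads per process.

2. In each output, count primary alignments tagged `NH:i:1` as unique, and count secondary alignments with `samtools view -c -f 256`. Match reads by name and mate to compare positions.

3. Produce the tables you will actually report from all three outputs. This step matters most. The two whole runs show your background noise. If the chunked result falls within it, or differs too little to affect your training comparison, use chunks for the cohort. You are learning only whether chunking matters here. A higher unique count is no evidence of accuracy, and the whole run is no gold standard.

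4. If the difference matters, try `--no-temp-splicesite`, which stops HISAT2 reusing junctions from earlier reads, and pass the same trusted junctions to every run with `--known-splicesite-infile`. This remedy is unproven, so repeat steps 1–3 with it.

5. Compare spliced reads from those runs with the original whole run. Chunked and whole outputs could now match simply because both overlook junctions absent from your list.

Adopt the modified settings if the gap becomes unimportant and the junctions you need remain. If either condition fails, book the longer queue and align all 60 samples whole with the defaults.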